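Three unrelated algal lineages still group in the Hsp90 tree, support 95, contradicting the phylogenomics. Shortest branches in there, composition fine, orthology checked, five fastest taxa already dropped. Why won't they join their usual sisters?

They're probably grouping because they're slow. All three retain ancestral residues while their faster sisters get pulled toward each other or the outgroup. This is the flip side of long-branch attraction, and dropping five taxa needn't remove the rate contrast.

Check independently of the tree by counting unique substitutions at nearly invariant columns, using each lineage's slowest member. If your three stay lowest as you repeatedly drop the most divergent, the clade is suspect whatever its support.

Add slow representatives of each expected sister group, use a closer outgroup, and rerun under LG+C60+F+G. Falling support, especially as you strip fast sites, points to an artefact. Then run an AU test against the phylogenomic arrangement. If that isn't rejected, report Hsp90 as unable to resolve them.

If the grouping persists, consider gene transfer, particularly if two have secondary plastids and nest within the third's lineage. The artefact can persist too, so look for shared derived indels or introns first.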